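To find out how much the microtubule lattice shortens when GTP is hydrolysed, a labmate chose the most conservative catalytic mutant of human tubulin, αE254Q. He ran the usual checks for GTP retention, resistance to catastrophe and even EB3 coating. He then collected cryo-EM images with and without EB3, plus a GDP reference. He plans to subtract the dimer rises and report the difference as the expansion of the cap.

That subtraction would probably understate the expansion twofold. Expect about 0.8 Å from undecorated Q, whereas the best available mimic gives about 1.7 Å. His checks establish a stable GTP lattice, but Q passes them while adding subunits too fast, nucleating nearly three times too readily and growing curved.

The remedy is a new sample containing roughly 20% Q and 80% αE254N. Mixing probably breaks up a small distortion that otherwise repeats throughout the polymer. He should hold total tubulin fixed, vary Q between 5% and 30%, and use a saturating exponential fit to find where plus-end speed equals that of isotype-matched wild type. Going higher brings the curvature back.

Speed will then agree by design, so the real evidence must come from elsewhere. He needs wild-type-like nucleation and persistence length, and mostly 13 protofilaments in glycerol-free buffer.

He should measure rise in unsymmetrized maps of bare, 13-protofilament tubes, since EB3 pulls pure Q and the mixture to the same spacing. The result remains an estimate, as no high-resolution native cap structure exists.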